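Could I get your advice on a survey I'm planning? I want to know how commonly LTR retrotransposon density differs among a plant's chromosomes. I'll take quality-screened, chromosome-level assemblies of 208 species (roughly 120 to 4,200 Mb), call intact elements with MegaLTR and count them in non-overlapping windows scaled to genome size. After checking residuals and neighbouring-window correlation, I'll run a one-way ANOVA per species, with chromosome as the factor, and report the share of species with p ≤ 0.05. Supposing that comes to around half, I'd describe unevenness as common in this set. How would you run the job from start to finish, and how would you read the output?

Chance positives deserve sizing first. If no species had real differences, 208 tests at 0.05 would yield about 10 positives, give or take 3, against the supposed 104. If roughly half truly differ, only about five positives would be spurious. Even the conservative correction, (0.50 − 0.05)/0.95, leaves about 47%.

Clustering near centromeres could matter more, since correlated windows overstate the independent sample size. Explaining 50% positives this way would require roughly eightfold variance inflation in a two-chromosome comparison, but only about twofold with ten chromosomes. The planned correlation check would readily reveal that much, and affected species can be given wider windows or a correlated-error model.

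The job therefore runs as proposed: remove organellar and unplaced sequence, apply identical MegaLTR settings, assign each element once by midpoint, and adjust for gaps and partial windows. Aim for roughly five or more elements per window, check residuals and correlation, then record each ANOVA's p-value and the spread of chromosome means.

With those checks satisfied, around half supports calling unevenness in intact-element density common in this set. Nonsignificant species may still have smaller differences, and false discovery correction is needed mainly when naming individual species.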